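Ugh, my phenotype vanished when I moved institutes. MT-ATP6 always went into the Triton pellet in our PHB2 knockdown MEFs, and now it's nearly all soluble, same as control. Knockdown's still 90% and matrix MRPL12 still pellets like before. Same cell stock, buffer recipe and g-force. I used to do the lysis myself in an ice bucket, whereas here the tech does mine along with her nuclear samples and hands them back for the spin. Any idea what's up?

My bet is that your samples are being sonicated along with the nuclear preps. Sonication or hard shearing in Triton could disperse a hydrophobic protein like MT-ATP6 from loose aggregates or detergent-resistant membrane, while sturdier MRPL12 aggregates still pellet. Next likeliest is warmer or longer lysis, since membrane extraction by Triton is very sensitive to both. Also check that nothing gets added, such as salt, deoxycholate or nuclease, and that the buffer volume per cell hasn't increased.

Ask the tech to walk you through exactly what happens to your tubes, or watch a run. Then split one harvest each of control and knockdown cells, lyse two thirds yourself on ice the old way, and give her the rest. Before the spin, sonicate half of your lysate with her settings (or, if she doesn't sonicate, copy her most suspicious step), which could identify the cause in the same experiment. Use the same buffer batch, spin everything together, and blot equal proportions of input, supernatant and pellet.

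If the phenotype returns in your hands, write the time, temperature, volume and mixing into the protocol. If sonication releases MT-ATP6 while MRPL12 stays put, report both conditions and describe MT-ATP6 as Triton-insoluble but sonication-sensitive. That could mean loose aggregates or incompletely extracted membrane, so test whether it floats in a density gradient before calling it aggregated. If all preps stay soluble, try fresh Triton at 0.25% to 1%, then look at serum lot and confluence.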